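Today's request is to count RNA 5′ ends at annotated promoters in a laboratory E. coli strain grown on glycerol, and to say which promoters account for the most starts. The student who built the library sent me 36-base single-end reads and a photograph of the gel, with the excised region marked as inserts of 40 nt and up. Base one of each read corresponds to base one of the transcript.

That photograph cannot promise me adapter-free reads. Perhaps half could still run into the 3′ adapter and fail whole-read alignment, so I will search for it directly. I will strip it, keep every 5′ end as it is, and map all the reads. Stubborn ones lose a 3′ base at a time until they match perfectly or reach about 15 nt. Each promoter then gets counts broken down by insert length, with "short" reserved for reads showing adapter. The leading promoters for short inserts may differ from those for full-length reads.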